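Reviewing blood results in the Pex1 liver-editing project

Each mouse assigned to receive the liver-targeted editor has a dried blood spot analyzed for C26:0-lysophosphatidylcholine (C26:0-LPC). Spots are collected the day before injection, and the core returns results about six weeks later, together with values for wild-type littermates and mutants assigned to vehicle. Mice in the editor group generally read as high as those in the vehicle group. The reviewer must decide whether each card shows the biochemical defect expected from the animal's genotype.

High readings arise when faulty peroxisomes fail to break down C26:0, some of which ends up in LPC. Interpretation becomes harder after liver correction, when this pool can stay elevated for months although total hepatic C26:0 and histology recover. These cards were spotted before injection, however, so read them as ordinary diagnostic samples.

1. Match each card to its animal and collection date, because the result describes the mouse on that day.

2. Check the internal standard and quality controls, since poor extraction can make an affected animal look normal.

3. Compare each value with the laboratory's range for wild types of the same age, because levels depend on age and method.

4. Record a clear elevation in a genotyped mutant as confirmation of the defect. No additional lipid panel is needed for this purpose.

5. Repeat the genotyping and assay a second punch if the two disagree, since a labeling error is a common cause.

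6. Accept similar values in the editor and vehicle groups as balanced baselines, because neither had yet been treated.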